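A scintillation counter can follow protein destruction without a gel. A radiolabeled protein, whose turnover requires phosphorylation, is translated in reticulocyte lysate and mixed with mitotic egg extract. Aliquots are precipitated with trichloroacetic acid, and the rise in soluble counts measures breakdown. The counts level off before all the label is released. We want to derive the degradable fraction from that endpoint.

Suppose each intermediate phosphorylation state risks destruction, while hyperphosphorylation protects. A molecule surviving each state with probability p escapes n states with probability pⁿ. Lysate kinases advance it k states during translation, raising escape to pⁿ⁻ᵏ, so the endpoint understates degradability.

To reset k, treat a parallel portion with bead-bound alkaline phosphatase for 30 minutes at 37°C. Pass treated and untreated portions through desalting spin columns, removing beads and free label, then compare fractional release in the same extract. Greater release after treatment indicates bias. Evidence covers only one protein, so test yours.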